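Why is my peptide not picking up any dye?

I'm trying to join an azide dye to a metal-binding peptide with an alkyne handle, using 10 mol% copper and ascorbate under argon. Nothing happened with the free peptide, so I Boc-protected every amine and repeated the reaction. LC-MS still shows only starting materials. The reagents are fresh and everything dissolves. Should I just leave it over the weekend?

Protecting the amines is the usual fix, but it leaves amides and any hydroxyls exposed. These are probably tying up your copper, which the peptide outnumbers ten to one, so waiting is unlikely to help.

Start again with a copper ligand, and make that your default for peptides that bind transition metals. Try premixing 0.2 equivalent each of copper(I) iodide and 2,2′-bipyridine, then adding that with 0.4 equivalent of ascorbate. Reports are sparse and inconsistent, so compare the two-hour LC-MS trace against a matching vial without ligand.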